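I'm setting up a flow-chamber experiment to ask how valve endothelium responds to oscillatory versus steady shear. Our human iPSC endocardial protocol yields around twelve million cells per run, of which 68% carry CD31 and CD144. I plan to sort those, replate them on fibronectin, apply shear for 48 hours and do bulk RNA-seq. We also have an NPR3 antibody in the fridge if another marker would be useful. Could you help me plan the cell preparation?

Seed your chambers with the LEPR+ CLDN5− subset of the CD144+ cells. Your current gate also admits vascular endothelium, which responds to shear too, and bulk RNA cannot tell you which subtype produced a response. CLDN5 picks out those vascular cells, while LEPR favors endocardium, including the valve lining. Leave the NPR3 antibody in the fridge, because it would select chamber cells and discard the valve cells you want.

Begin by checking reagents on unfixed cells. Both new antibodies need extracellular epitopes, and the CLDN5 antibody must stain a live vascular control. Many recognize the cytoplasmic tail, which would make your culture appear free of vascular cells.

Next, devote one run to a rehearsal. This separation has been demonstrated in just one line and protocol, and its purity has not been confirmed across the transcriptome. Label the cells with a viability dye and antibodies to CD144, LEPR and CLDN5, keeping CD31 until you know it adds nothing. Select living single cells, then the CD144+ population, and draw LEPR and CLDN5 boundaries from fluorescence-minus-one controls. Collect LEPR+ CLDN5− and CLDN5+ cells separately. Should LEPR resolve badly, settle for CD144+ CLDN5− cells and check their LEPR transcript.

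Compare the two populations by qPCR. You want CDH5 in both, with higher LEPR, ADGRG6, ART4 and TMEM108 in the endocardial cells. CLDN5 should be much higher in the vascular cells, accompanied by PDGFB, A2M and PREX2. Low NPR3 is no reason for concern. If they fail to separate, compare valve, chamber and vascular clusters in human fetal single-cell data to find replacement surface markers.

For the real experiment, note each run's vascular percentage and shear the CLDN5+ cells in parallel to see which responses are shared. Report your cells as endocardial-enriched pending comparison with primary valve cells, since they remain fetal-like and may include chamber endocardium.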